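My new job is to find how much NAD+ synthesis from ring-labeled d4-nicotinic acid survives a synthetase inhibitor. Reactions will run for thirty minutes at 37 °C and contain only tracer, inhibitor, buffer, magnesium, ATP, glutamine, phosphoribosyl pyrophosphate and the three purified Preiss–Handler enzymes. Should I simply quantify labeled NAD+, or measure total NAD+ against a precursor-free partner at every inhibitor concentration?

Following a label past a blocked pathway makes me pause, since a detour that sheds the marked atoms would make synthesis look lower than it is. That happens in synthetase-knockout mouse intestine, where nicotinic acid raises unlabeled NAD+, probably because BST1 switches the base on its riboside for nicotinamide.

But that detour needs an exchanging enzyme, a supply of nicotinamide and a kinase for the resulting riboside. My tubes contain none of them. The tracer is the only source of the pyridine ring, so any NAD+ formed must carry it.

Paired reactions would double the work for the same answer. I'll quantify labeled NAD+ against a standard curve and express each result relative to the uninhibited reaction.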